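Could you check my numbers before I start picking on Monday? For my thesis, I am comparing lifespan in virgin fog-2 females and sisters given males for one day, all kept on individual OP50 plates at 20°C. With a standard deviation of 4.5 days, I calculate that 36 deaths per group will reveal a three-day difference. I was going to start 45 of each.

Start 90 per group (36/0.40), plus extras for failed matings, because only 40–45% may die of old age. Vulval rupture can claim over half the virgins, while very few dry on the wall. One day's mating nearly prevents rupture but costs about half through internal hatching.

Findings differ among labs, so check these rates with a pilot followed until death. Define both events beforehand and tabulate losses by cause and group. Report lifespan as conditional on escaping them, then reanalyze counting both as deaths, since censoring may mislead.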